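A fly biologist buying an antibody against a domain shared by several forms of the protein Mmp1 would expect it to detect them all. Yet one form gives no band, probably because the antibody binds a variable segment just outside that domain. A reagent's advertised reach can exceed its real reach, and whatever lies outside looks absent.

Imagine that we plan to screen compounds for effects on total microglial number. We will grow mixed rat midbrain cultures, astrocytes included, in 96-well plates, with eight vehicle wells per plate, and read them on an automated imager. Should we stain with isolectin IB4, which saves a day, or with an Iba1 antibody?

We would again be trusting a reagent's name to cover every variant, when binding depends on a feature that variants may lack. Read "microglial marker" for the catalogue label, and cell states for protein forms. In mixed rat cortical cultures, the state that IB4 can miss is the ramified one. Midbrain plates may share this weakness, in which case vehicle wells would read low and activating compounds would become false hits for increased number.

To find out, we must compare the stains directly. Double-stain vehicle wells and calculate what fraction of Iba1-positive cells the lectin finds, separately for round and ramified shapes. Unless they match, run the screen on Iba1, counting each nucleus inside a positive cell body, and let IB4 report only the round, activated subset.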